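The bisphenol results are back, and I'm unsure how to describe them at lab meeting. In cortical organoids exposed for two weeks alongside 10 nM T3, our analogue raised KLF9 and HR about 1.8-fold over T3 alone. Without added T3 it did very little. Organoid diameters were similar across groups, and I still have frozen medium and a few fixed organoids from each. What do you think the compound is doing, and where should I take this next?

My best bet is that the analogue slows T3 clearance, since a receptor agonist should also work without added T3. It could inhibit either DIO3 or uptake, as even the MCT8 inhibitor silychristin can raise these transcripts during chronic T3 exposure. At lab meeting, I'd say, "The analogue enhances T3-responsive gene expression about 1.8-fold with little activity alone, and we're testing whether it reduces T3 uptake or breakdown."

I'd go in this order:

1. Measure T3, 3,3'-T2 and its product 3'-T1 in the frozen medium by LC-MS/MS. More T3 remaining than with T3 alone would support reduced clearance. If so, a higher T2 / (T2 + T1) suggests deiodinase inhibition, while an unchanged share suggests transport inhibition. An ELISA will do for T3, but check analogue-spiked medium for interference.
2. If clearance is lower, test DIO3 activity in fresh lysate and T3 uptake in MCT8-expressing cells, with iopanoic acid and silychristin as the respective controls. Blocking either step can spare T3 in the medium, and the metabolite balance is only a guide.
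3. If clearance is unchanged, try a thyroid receptor reporter at submaximal T3 for potentiation, and measure free T3 for displacement from albumin.
4. Stain the fixed organoids for SOX2, a neuronal marker and cleaved caspase-3. Similar diameters can hide a shift in cell types, which could itself change T3 clearance.

Then repeat in three independent batches with a concentration series, sampling at 48 hours and two weeks. Add silychristin for comparison and organoid-free wells to calculate T3 depletion. Include iopanoic acid with and without the analogue, since no further rise would suggest a shared pathway, provided a higher T3 dose shows the response isn't already saturated.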